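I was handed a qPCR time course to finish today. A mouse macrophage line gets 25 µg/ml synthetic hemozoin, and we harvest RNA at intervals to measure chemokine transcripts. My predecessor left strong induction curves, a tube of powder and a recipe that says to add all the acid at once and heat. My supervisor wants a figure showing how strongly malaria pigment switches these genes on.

That recipe probably makes aggregated nanocrystals. Weight for weight, they boost IFNγ-induced nitric oxide about threefold against twofold for parasite-sized synthetic crystals, and they induce more chemokine mRNA too, so qPCR won't spare me. I'll remake the powder with stirring, dropwise acid and 70°C annealing, confirm 0.8–1.0 µm crystals by electron microscopy, and run both batches. I can't assume the old curves exaggerate natural pigment, which can be stronger than acid-precipitated material. The evidence there is slim, so I'll include natural pigment at matched heme doses at every time point.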